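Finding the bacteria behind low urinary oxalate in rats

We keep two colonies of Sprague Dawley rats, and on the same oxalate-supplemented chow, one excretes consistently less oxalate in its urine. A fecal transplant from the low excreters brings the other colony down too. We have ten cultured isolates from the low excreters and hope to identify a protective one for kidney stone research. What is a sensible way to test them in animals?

Best answer: Remove the protection from your low excreters, then see which isolate brings it back. Dosing the high excreters is tempting, but your transplant supplied any supporting species along with the active one. A pure culture may fail without them, in either high excreters or germ-free rats. In the original colony, those helpers may survive an antibiotic or regrow.

Pilot drugs until one raises urinary oxalate and depletes your candidates, with sequencing showing that part of the community remains. Oxalate must stay high after withdrawal for as long as your assay lasts. Then stop treatment, give each group one isolate daily for eight days, and begin the test chow.

Include two saline groups from the low-excreting colony, one untreated and one given only the antibiotic. The fraction of protection restored is (isolate − antibiotic-only) / (untreated − antibiotic-only).

This approach rests on a single mouse trait, so add a pooled-isolate group to check that restoration works in your rats. If no drug removes protection durably, try pools and leave-one-out mixtures in high excreters, and regard single-isolate negatives as inconclusive.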